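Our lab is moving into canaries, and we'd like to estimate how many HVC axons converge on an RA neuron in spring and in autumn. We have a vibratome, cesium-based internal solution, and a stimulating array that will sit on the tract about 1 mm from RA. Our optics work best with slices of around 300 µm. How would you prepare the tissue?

Your conduction path is more than three times as long as your slice is thick. With those proportions, orientation largely determines what remains connected: a straight fiber only 17° off the plane will pass from one face to the other within a millimeter.

Any HVC axons lost that way will reduce your maximal current and your convergence estimate. Since canary song nuclei change size seasonally, the losses might also differ between groups and pass for rewiring.

It is tempting to cut parasagittally when two nuclei lie about as far from the midline as each other. In zebra finches, however, that plane seems to preserve fewer HVC inputs than an oblique one, probably because the tract bends away from it. The working remedy there is a 26° ramp, with the hemisphere dorsal side down. It has little formal support, and canaries may need another angle.

Begin by halving pilot brains along the midline. Glue one half flat and the other on such a ramp, both by the medial face, and record under identical conditions. Increase the stimulus until tripling it recruits nothing further, and measure single fibers at intensities giving 25–75% failures. Try adjacent angles too, in both seasons, and standardize on the plane giving the largest maximal currents with similar single-fiber currents.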